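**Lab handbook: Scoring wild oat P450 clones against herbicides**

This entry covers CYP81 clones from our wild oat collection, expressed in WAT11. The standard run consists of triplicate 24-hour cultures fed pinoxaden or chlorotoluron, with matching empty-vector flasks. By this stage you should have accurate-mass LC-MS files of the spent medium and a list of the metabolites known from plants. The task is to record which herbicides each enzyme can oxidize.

1. **List three products for each aryl methyl.** Its alcohol can oxidize through the aldehyde to the acid, which yeast reductases do not recover. Searching only for the plant's alcohol can therefore miss turnover entirely.

2. **For pinoxaden, start with the acid at [M+H]+ 347.160.** The alcohol (333.181) and aldehyde (331.165) may be undetectable. These masses allow for ester hydrolysis.

3. **For chlorotoluron, extract 229.074, 227.058 and 243.053.** These are the alcohol, aldehyde and acid. Further oxidation varies with substrate, and hydroxylated product can persist here, providing a convenient check that the enzyme works.

4. **Verify even faint peaks.** Pinoxaden acid signals are often small. Demand an excess over empty vector, plus supporting fragments or a standard.

5. **Run both assays before entering "inactive."** Send culture negatives to microsomes and microsomal negatives to cultures, because either can fail. A chlorotoluron positive does not excuse this step. Investigate disagreements by matching doses and measuring uptake.

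6. **Sample at 1, 3 and 6 hours if the route matters.** Support for the acid prediction is limited, and earlier samples may favor the alcohol. Acid alone does not show that the P450 performed every oxidation.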